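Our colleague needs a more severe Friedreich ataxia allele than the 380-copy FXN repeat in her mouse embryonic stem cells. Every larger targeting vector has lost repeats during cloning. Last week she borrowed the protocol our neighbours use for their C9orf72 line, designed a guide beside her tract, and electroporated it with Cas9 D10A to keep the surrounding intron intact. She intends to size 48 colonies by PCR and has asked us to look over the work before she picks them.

She should repeat the electroporation with wild-type Cas9. The borrowed protocol suits the C9orf72 hexanucleotide, but nicks have not detectably lengthened FXN or TCF4 triplet repeats. A full break beside FXN leaves most tracts as they were and adds roughly 100–240 copies in about 3% of clones.

Her guide can stay if it cuts unique DNA about 15 bp from the repeat. She should combine 230 pmol of it with 120 pmol of nuclease, deliver the complex to two million cells, and plate them on feeders. The cells move to gelatin on day two and are picked on day ten.

Her screen is also too small. Picking 200–300 colonies should supply six to ten expansions. Bands larger than the parental product need long-read confirmation and sequencing of both flanks, and cut siblings of unchanged length will control for the likely indels.

This advice rests on few events, and other labs report mixed outcomes. She can test it by sizing her nicked clones and untreated subclones alongside the cut ones.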